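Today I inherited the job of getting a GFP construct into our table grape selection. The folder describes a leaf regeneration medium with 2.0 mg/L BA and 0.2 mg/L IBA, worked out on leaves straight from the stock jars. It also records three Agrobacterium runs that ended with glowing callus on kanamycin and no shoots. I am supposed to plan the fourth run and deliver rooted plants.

What stands out is that this medium was chosen without infection or selection. My transformed cells may need another auxin, so extra IBA could achieve nothing. I'll compare IAA and IBA on inoculated leaves under kanamycin, at 0.1–0.5 mg/L in 0.1 steps, across 1.5–3.0 mg/L BA. Most leaves will go near 2.5 BA with 0.4 IAA, a tentative optimum that the neighbouring doses will check. Each group stays on its combination from preculture until shoots form, and independent GFP-positive shoots per inoculated explant will decide the winner.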